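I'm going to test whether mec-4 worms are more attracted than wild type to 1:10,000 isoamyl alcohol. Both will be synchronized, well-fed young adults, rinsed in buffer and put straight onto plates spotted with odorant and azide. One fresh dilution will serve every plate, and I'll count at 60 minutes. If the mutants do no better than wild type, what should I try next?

Most people would suspect uneven odorant preparation, but your shared dilution rules that out as a difference between strains.

I would look at the use of a normal animal's schedule for an impaired one. Anything that gets going late can be scored as unable to respond. Morpholinos, which alter RNA splicing, can seem useless in lab-grown retina when read on the schedule for flat cultures, yet their effect builds over weeks, possibly in part because entry is slow.

Your lag comes from rinsing, which leaves mec-4 worms clumped for about 15 minutes. They miss the freshest gradient, which could hide a real advantage, though that bias is inferred rather than measured. Extra time helps the retina, but your odor keeps spreading and evaporating, so neither a later count alone nor excluding worms at the origin evens things up.

Change the order. Put both strains on bare plates, remove excess liquid, and wait 15 minutes, checking that the clumps have separated. Spot 1 µL each of odorant and solvent. Five minutes later, add 1 µL of 1 M azide to each spot. Leave all plates for the same period, over 2 hours, and calculate your index from the worms paralyzed at the two spots.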